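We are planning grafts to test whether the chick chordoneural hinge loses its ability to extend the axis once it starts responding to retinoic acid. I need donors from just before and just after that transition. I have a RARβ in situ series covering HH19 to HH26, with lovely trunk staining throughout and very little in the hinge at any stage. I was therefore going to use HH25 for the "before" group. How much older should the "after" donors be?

Your HH25 donors probably already belong in the "after" group. RARβ is weak in the late tailbud even though that tissue makes and responds to retinoic acid. Your trunk signal verifies the probe without establishing sensitivity in the hinge. Date the transition again before grafting.

1. Prepare an antisense Crabp2 probe from the roughly 414-base coding region plus short flanks, confirming that the clone is not Crabp1. This target uses DR1/DR2 response elements, whereas RARβ uses DR5. Whether that explains their different behaviour is unproven.
2. Hybridise a fresh HH19-26 series. Stain stage-matched siblings for Raldh2 and Cyp26a to locate synthesis and breakdown, retaining RARβ for comparison.
3. Cut medial sagittal, lateral sagittal and transverse sections. Score the neural hinge, the notochord part of the hinge and the mesoderm progenitors individually.
4. Check the timing. Expect Crabp2 in mesoderm progenitors but not the hinge at HH19-22. It should reach the neural hinge and most medial progenitors by HH24, with a few distal notochord cells following by HH26.
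5. Test whether the tailbud signal needs retinoic acid. Culture matched HH19-22 tailbuds for 24 hours with vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to inhibit synthesis. Both treatments should lower Crabp2, though expect about a quarter of antagonist-treated pieces to show no clear fall. Your donor choice depends most on this step.
6. Include a group given 100 nM all-trans retinoic acid, and develop every group together. Staining should rise, but that alone says nothing about what sustains normal expression.

If these checks hold, take "before" donors at HH19-22 and "after" donors at HH24-25, applying those labels specifically to the neural hinge. Trim adjoining mesoderm, which responds earlier. The expected timing rests on limited, qualitative evidence, and Crabp2 could miss some activity too, so let your own sections set the final stages.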